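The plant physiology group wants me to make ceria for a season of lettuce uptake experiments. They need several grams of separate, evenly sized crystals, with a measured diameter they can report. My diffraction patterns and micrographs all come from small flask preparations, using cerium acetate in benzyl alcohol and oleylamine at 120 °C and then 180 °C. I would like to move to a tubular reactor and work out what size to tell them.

I cannot quote the flask diameter, since flow crystals are likely to be about twice as wide. First, though, the reactor has to stay open, and a lone organic feed would block it. What matters most is adding a water stream and leaving the outlet unpressurized so that steam forms. The likely explanation, still only inferred, is that vapour sweeps the reacting droplets through.

My feeds will be water at 1.5 mL/min and 0.05 M dried acetate, in seven volumes of benzyl alcohol to three of oleylamine, at 2 mL/min. They will meet at room temperature and pass through three 3 m lengths of 1 mm fluoropolymer tube, one for each heating stage and one for cooling. The end will be fastened in a vented receiver, shielded inside the hood.

After ethanol and cyclohexane washes, I will size the crystals by line broadening and electron microscopy alongside a flask sample. The growers also need a thermogravimetric correction for their doses, because only about four fifths of the powder will be oxide.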